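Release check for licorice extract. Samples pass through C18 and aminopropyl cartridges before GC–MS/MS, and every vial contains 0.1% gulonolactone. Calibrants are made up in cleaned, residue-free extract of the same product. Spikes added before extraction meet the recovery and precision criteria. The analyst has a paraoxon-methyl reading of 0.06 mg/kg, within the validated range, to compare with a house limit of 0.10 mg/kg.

1. Check what the calibrants were made in. Against solvent standards, paraoxon-methyl and fenchlorphos oxon in herbal extracts can read about half their true level, even with gulonolactone in both. The protectant acting with the matrix may be the cause.
2. Accept this calibration. Its standards contain the same licorice matrix and protectant as the samples, so any suppression affects both alike.
3. Report 0.06 mg/kg and pass the lot for this analyte. Do not double the reading, because that would correct for a loss already compensated.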